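An exercise physiologist would naturally assume that matching oxygen readings from shallower and deeper light paths both describe muscle. But each path includes fat, which responds less to exercise and probably damps both readings.

A parasitologist might equally trust two PCR assays that find only a dog-adapted type of Giardia. Both can overlook a second type able to infect people, probably through a shared amplification preference. In each case, the confirming test is open to the original error.

**Exercise**

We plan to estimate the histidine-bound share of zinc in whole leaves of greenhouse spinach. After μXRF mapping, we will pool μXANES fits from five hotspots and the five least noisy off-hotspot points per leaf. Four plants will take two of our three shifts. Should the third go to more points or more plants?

**Solution**

Either choice repeats a procedure that favours strong signals, and replication cannot average away a bias present in every reading. The two kinds of point correspond to the two light paths or assays, although here, as with the parasite, the trouble is omission. We would obtain a tighter interval around a histidine share that is probably too high.

The least noisy off-hotspot points may be moderately enriched, so matching the hotspots does not make them representative of dilute tissue, where another ligand may dominate. Spend the third shift on bulk XANES of matched frozen leaves from all four plants. Compare hotspot and bulk fits within each plant, using identical standards and calibration, and calculate the whole-leaf mean and interval from the four bulk values.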